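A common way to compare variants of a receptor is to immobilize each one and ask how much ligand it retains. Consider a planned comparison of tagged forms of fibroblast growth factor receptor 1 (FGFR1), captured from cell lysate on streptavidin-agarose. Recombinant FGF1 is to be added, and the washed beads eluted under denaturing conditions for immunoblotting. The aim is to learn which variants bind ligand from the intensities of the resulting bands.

Test every ligand on empty resin first, at the planned dose and washes, alongside a wild-type receptor pull-down. Recombinant FGF1 binds strongly to streptavidin-agarose itself, for reasons that remain unclear, so the amount eluted can overstate receptor binding.

If FGF1 sticks, substitute the related ligand FGF2, with its own empty-resin control. It works for tagged FGFR1 from human U2OS cell lysate, but reports only FGF2 binding. Where FGF1 is essential, try other blocking, washes or supports and retest. Compare variants once empty resin retains far less ligand than receptor beads do.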